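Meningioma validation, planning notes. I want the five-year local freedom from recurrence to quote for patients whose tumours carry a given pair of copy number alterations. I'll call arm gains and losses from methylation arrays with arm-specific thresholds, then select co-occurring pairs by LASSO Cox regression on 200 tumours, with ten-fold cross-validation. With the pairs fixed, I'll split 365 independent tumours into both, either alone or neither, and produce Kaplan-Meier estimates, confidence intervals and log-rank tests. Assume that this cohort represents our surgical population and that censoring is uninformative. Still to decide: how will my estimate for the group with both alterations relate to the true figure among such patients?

If your quoted figure later proved wrong despite clean validation curves, I would look first for outcome information leaking into the group definition. Pairs chosen by LASSO tend to look too ominous in the tumours that selected them, but that luck doesn't carry into 365 independent cases. It could return only if you tuned the arm thresholds on those patients' outcomes or quoted just the pair that validated most dramatically. Your plan describes neither, so freeze the thresholds with the pairs and report every pair.

The log-rank tests also cannot tell whether the pair merely marks tumours with many alterations overall. That is quite plausible in meningioma, and it matters if you claim that the pair causes recurrence or adds information beyond burden. Even complete confounding would leave your figure intact, though, because future patients with that pair will carry the same accompanying burden as those in a representative cohort.

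Your Kaplan-Meier estimate should therefore be approximately unbiased for the true five-year local freedom from recurrence among patients with both alterations, with no reason to expect it to fall systematically high or low. It may well look less grim than the discovery figure, and it needs no further correction for selection. Its main limitation is precision. As a rough guide, 50 such patients with an estimate near 50% would give a 95% interval of about 14 percentage points either way, and wider with censoring. Quote the validation estimate alone, with its interval and the number still at risk at five years.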